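A hasty reader would say that the bacterium needs phosphorylation to make its polysaccharide. After all, swap the tyrosines in its kinase's tail for phenylalanines, which can't be phosphorylated, and output falls. Yet inactivating that kinase raises output. The swap probably also breaks a contact between subunits.

Now take the human signalling protein GEF-H1. Change a particular serine to alanine and a partner stops binding, so you think you've found a contact. But the change also boosts phosphorylation at a distant off switch. Disable that switch, and binding returns. In both cases, one edit has two consequences, and we blame the one we intended.

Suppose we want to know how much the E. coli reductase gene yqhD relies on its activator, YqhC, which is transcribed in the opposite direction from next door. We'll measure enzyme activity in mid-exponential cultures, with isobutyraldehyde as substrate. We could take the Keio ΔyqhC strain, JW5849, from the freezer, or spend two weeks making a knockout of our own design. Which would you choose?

Again we're asking a single edit to isolate a single function, and any hidden second loss will be charged to the first. In a protein, you look for side effects at other sites or between subunits. On a chromosome, look at the neighbours. As it happens, JW5849 has lost the beginning of yqhD along with yqhC. You'd see little activity and announce complete dependence, when the enzyme's own gene was broken.

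So take the two weeks, but don't reuse the library's primers. Place their homology arms on the genome to see what they remove, then set your own endpoints inside yqhC, clear of yqhD's promoter and activator binding sites. Sequence the junctions, and measure your strain against both the parent and a yqhD knockout.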